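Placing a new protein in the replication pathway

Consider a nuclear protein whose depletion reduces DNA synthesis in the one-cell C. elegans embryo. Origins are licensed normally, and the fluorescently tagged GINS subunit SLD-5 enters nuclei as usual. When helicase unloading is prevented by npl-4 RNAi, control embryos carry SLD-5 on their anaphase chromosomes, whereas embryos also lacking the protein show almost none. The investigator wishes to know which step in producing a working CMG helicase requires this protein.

Anaphase is too late to decide, since helicases that form but never activate can also be missing by mitosis. The informative period immediately follows meiosis II, when DNA unwinding normally drives rapid chromosome decondensation. Both assembly and activation defects slow this change, but they differ in GINS binding.

Omit npl-4 RNAi, add a histone marker, and follow the female pronucleus through this period alongside untreated controls. Persistently condensed chromosomes with no GINS enrichment over the nucleoplasm indicate an assembly failure. Sustained enrichment suggests an activation failure, provided CDC-45 is bound there too.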